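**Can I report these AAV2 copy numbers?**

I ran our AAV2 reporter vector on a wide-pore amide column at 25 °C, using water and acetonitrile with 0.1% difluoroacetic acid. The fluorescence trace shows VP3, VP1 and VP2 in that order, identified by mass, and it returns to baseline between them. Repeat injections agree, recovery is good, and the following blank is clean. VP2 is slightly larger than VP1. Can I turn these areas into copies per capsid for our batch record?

**Best answer**

A hasty verdict would dismiss your VP2 excess as an artifact and discard a usable measurement. That artifact arises when this separation, amide-HILIC, is run hot. Around 60 °C, retention weakens and AAV2's VP1 overlaps VP2, so the integrator gives some VP1 signal to its neighbor. The apparent VP1:VP2 ratio can fall by about half and the ranking can flip, even with three visible peaks and matching injections.

Your column was at 25 °C, and the signal reaches baseline between the peaks. There is no shared area to misassign, so go ahead with the ordinary calculation.

Integrate each peak and divide its area A by that protein's tryptophan count W. Then calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ). Expect the corrected VP1:VP2 ratio to be about a fifth below the raw area ratio, because VP1 contains more tryptophan.

Enter VP1 and VP2 separately in the batch record, along with the column temperature. Label them as fluorescence estimates, since the response correction is approximate. You have no reason to repeat the run.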